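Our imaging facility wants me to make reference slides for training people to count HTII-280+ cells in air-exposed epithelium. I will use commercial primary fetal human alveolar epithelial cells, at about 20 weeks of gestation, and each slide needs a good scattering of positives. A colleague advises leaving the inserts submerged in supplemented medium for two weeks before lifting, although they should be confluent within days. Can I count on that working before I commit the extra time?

If I lifted at confluence, I would be exposing a sheet whose type II population was still forming. Those cells accumulate after closure and are less numerous in air than under medium, so my slides would probably have fewer positives.

Yes, the advice works for the commercial 20-week fetal source on which it was established, in the matching medium. Submersion brings HTII-280+ cells to roughly a tenth of the total, and they persist after a day-14 lift. Why submersion helps remains open, but making slides doesn't require that answer.

I will seed growth factor-reduced Matrigel-coated inserts at 50,000–60,000 cells/cm² and use alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide at every change. I won't go past two weeks submerged, when numbers start slipping.

Should our source be a different one, I will first lift three same-lot inserts at confluence and three on day 14, then compare day-21 positives per area and per nuclei. Otherwise, I will drain the upper chambers on day 14 and fix the membranes after 7–14 days in air.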